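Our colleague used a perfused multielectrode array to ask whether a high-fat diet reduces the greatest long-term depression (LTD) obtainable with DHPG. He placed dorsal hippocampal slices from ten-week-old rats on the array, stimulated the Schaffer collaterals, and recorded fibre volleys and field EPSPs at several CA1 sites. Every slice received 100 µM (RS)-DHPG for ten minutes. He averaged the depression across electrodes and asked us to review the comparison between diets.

The array samples many sites, but they all report on the same concentration, and that concentration produces only about half-maximal LTD. With a dorsal EC50 around 120 µM, a diet that merely lowered drug sensitivity would appear to reduce capacity. If he can afford just one more condition per diet, it should be 1 mM.

For a full answer, he should allocate one treatment to each slice: vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM. Slices should come from the first four or so complete dorsal sections, cut identically in both groups.

He should calculate drug needs from his perfusion volume. Every 20 ml takes about 3.7 mg at 1 mM and 11 mg at 3 mM. Dissolving it directly in fresh saline avoids dilution by a water stock, though he must check solubility and pH.

Next he should run stimuli from one to ten times threshold, both before the ten-minute exposure and 40 minutes afterwards. At each electrode with a clear volley, a line fitted to EPSP slope against volley amplitude gives a gradient, and LTD (%) = 100 × (1 − gradient after / gradient before). Electrodes should be averaged within each slice.

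He can then fit each diet with LTD = maximum × C^h / (EC50^h + C^h), taking C as concentration and letting h vary. One extra sum-of-squares F test compares maxima, and another compares EC50 values. A capacity claim requires similar LTD at 1 and 3 mM and a well-defined fitted plateau. Any EPSP-to-spike readout needs its own curve, since it may saturate sooner.

Finally, support for these concentrations is narrow, and millimolar DHPG may have other actions. He should show that volleys hold steady and that combined mGlu1 and mGlu5 blockade prevents the depression on his own array.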